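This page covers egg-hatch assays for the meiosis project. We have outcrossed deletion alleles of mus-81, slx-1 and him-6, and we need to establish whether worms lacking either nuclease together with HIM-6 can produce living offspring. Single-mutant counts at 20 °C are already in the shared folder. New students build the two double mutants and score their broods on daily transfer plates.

1. Balance mus-81 or slx-1 over GFP-marked hT2, keeping him-6 homozygous. Parents' balancers can influence the result: expect roughly 15–20% viability this way, but none from him-6/nT1.
2. Score hatched eggs over total eggs from non-green daughters of green mothers, because later generations fluctuate.
3. Propagate unbalanced doubles, genotype survivors and test another allele, because the balancer difference is unexplained and background could contribute.
4. Confirm any zero through a different balancer before calling it synthetic lethality, because further counts from one stock repeat any bias it has.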